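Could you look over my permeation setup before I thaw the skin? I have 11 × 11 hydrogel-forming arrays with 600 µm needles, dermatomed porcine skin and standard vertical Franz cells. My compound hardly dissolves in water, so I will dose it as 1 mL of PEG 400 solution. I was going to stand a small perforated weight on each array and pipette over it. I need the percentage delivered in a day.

Replace the weight with a rigid, open steel grid clamped into the cell. Surround the inserted array with a 0.5 mm spacer ring to leave swelling room, lay the grid across both, and clamp the donor down before adding your solution. These needles swell on water from the skin and scarcely at all in PEG 400. A free-standing weight can let them escape early, leaving you with cells that deliver nothing. The spacer thickness is only lightly tested, so try it first and confirm that your needles finish swollen and embedded.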